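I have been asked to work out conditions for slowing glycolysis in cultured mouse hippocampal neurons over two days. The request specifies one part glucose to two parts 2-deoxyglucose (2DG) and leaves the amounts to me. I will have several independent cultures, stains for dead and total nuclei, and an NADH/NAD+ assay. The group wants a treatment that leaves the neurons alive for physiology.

Most people would try a dilute mixture first, reasoning that the competition stays the same and less inhibitor must be kinder. But in these neurons, death rises as both sugars come down, while 10 mM glucose with 20 mM 2DG leaves survival at control levels. The cause is unknown, and the evidence is too limited to give me a safe lower boundary. Showing that the cells tolerate low glucose would not tell me whether they tolerate it with 2DG.

I will therefore start at 10/20 mM, without assuming that it is optimal or that higher is safe. I need normal medium alongside it, plus a control with identical glucose and mannitol replacing 2DG. I will calculate dead nuclei over total nuclei in each preparation, continuing to 96 hours.

If the mannitol wells also show excess death, I fix the medium. If only the mixture does, I compare several strengths, each with its own control.

I also want lower NADH/NAD+ than in the matched control at two hours, as indirect evidence of inhibition. I will hand over only a recipe that passes both the survival and inhibition checks.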